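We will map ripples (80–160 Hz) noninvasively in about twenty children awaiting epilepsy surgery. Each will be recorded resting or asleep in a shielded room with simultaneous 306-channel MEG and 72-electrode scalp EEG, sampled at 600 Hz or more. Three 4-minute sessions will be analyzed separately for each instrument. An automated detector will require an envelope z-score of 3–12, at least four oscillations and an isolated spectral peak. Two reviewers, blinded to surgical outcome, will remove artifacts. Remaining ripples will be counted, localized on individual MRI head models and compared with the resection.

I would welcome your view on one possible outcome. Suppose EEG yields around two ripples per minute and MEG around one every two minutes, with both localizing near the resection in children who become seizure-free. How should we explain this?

Both instruments record the same brain at the same time, so the difference must arise in detection. Scalp electrodes move with the child and sense both radial and tangential currents. MEG is nearly blind to radial sources and loses sensitivity with distance, which matters when a small head sits in an adult helmet. Its sensor noise is also appreciable at 80–160 Hz. Because your threshold is relative to background, even a twofold signal-to-noise disadvantage could plausibly remove three quarters of these faint events.

Electrodes also pick up muscle activity, which could inflate EEG counts. However, it would have to supply three quarters of the accepted events to explain the gap. That is unlikely after spectral screening and review, and such events would not cluster near successful resections.

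The likeliest explanation is that both instruments sample ripples from epileptogenic tissue, with MEG missing more of them in this setup. Neither count is the true ripple rate, and EEG's higher yield does not establish better localization. Twelve minutes gives about 24 EEG events but only six MEG events, so some children may have none on MEG. Report shared, EEG-only and MEG-only events, check MEG at the times of EEG detections for subthreshold activity, and do not treat an empty MEG recording as absence of ripples.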